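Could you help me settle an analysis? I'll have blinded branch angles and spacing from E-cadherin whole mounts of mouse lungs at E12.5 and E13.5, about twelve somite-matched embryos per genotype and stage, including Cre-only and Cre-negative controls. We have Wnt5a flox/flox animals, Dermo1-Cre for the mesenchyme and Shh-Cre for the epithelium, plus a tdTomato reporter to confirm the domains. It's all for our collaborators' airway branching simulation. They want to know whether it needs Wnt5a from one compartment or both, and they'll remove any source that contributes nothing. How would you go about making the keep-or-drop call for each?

Each single deletion asks whether one source is necessary while the other is still present. Your collaborators will act on a stronger claim, that the source contributes nothing. Wnt5a is secreted, and the epithelium and mesenchyme are adjacent, so either could supply enough to cover for the other. Both deletions might then look normal, and the obvious rule would remove both sources even if branching depends on Wnt5a. Likewise, a mesenchymal phenotype alongside a normal epithelial deletion would leave open whether epithelial Wnt5a sustains the branching that remains.

The existing controls address different problems. Somite matching limits differences in developmental stage, blinding limits scoring bias, and Cre-only animals account for effects of the driver alleles, including the loss of one Shh copy. Twelve embryos per group may give useful precision, provided the embryo is the unit of analysis and litter is accounted for. More embryos would not reveal an effect hidden by compensation, however. The reporter shows where Cre has acted, but does not establish that Wnt5a has been lost there in time to affect these branches.

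I would therefore add flox/flox embryos carrying both drivers, with matching double-Cre controls. That costs breeding time, but uses lines you already have and tests each source in the absence of the other. Before unblinding, agree with the modellers on the smallest change in angle or spacing that would matter. Keep a source if deleting it produces such a change, either alone or when added to the other deletion. For the epithelium, that second comparison is the double against the Dermo1-Cre deletion, and for the mesenchyme it is the double against the Shh-Cre deletion. If only the double is abnormal, keep both as redundant sources.

Drop a source only when the confidence intervals for both comparisons fall within the agreed margin at both stages, and an in situ probe for the floxed exon confirms loss in that compartment. If the intervals are wide or transcript persists, the call is unresolved and the source stays in the simulation.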